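Anyone analysing exon arrays might expect gene and exon estimates to track expression equally, so that subtraction isolates splicing. However, IterPLIER gene estimates swing further than PLIER exon estimates, probably because that algorithm prefers bright probes, and false splicing appears. A correction works only if its reference behaves as assumed.

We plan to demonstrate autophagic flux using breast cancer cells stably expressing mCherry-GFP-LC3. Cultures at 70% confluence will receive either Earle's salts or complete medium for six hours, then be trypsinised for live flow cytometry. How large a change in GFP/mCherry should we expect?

This calculation also relies on a reference that responds to the experiment.

| Part | Array | Cytometry |
|---|---|---|
| Signal | Exon change | GFP quenching |
| Reference | Gene change | mCherry |
| Fault | Responds too strongly | Is degraded in lysosomes |
| Error | Invents splicing | Conceals flux |

The analogy cannot supply the size. In such cells, green can lose about a fifth and red nearly as much, leaving the ratio only around 6% lower despite real flux. This isn't found everywhere, so examine your own red channel.

Arrays can be fixed by changing algorithms, but mCherry loss is real and merits its own score. Starve cells expressing mCherry-GFP without LC3 in parallel. For each colour, divide the reporter's starved/fed value by the control line's to get R. Report 1 − R(GFP) for autolysosome formation and 1 − R(mCherry) for degradation.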